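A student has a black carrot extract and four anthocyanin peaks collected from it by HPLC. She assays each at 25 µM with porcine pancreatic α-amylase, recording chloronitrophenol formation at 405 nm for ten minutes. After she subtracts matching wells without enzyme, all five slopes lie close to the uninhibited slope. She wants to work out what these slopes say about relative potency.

An absorbance slope equals the true rate multiplied by the signal per unit product. Suppose a preparation inhibits by a fraction i and multiplies that signal by f. Then sample slope/control slope = f × (1 − i). If i were 0.2, an f of 1.25 would erase it. Enzyme-free wells contain no product and cannot reveal f. Such enhancement is an unproven explanation, but black carrot preparations can mask inhibition of roughly this size.

We therefore need a rate independent of f, which single-injection calorimetry supplies. Power P is proportional to rate, and total heat Qtot is proportional to starting substrate S0, with the same constant. Dividing gives v = S0 × P/Qtot. Likewise, cumulative heat Q gives the remaining substrate, S = S0 × (1 − Q/Qtot).

Inject enzyme to about 5 nM into 1 mM substrate at 37 °C, with and without 100 µM preparation. Record to completion, confirm similar total heats, and plot v against S. Repeat at 25 µM, and rank calorimetrically if only these curves show inhibition there. Laboratories disagree, so verify this for your material.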